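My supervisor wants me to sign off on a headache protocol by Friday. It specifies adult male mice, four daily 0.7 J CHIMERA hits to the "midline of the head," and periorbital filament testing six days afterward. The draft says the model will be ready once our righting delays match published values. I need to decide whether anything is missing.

I will require impacts centered over bregma, with the head aligned by external landmarks and contact verified by inking the piston. "Midline" also allows hits about 5 mm farther forward, where I would expect nearly sham thresholds instead of clear allodynia. Both locations delay righting similarly, so we could match the published energy, count and righting time and still lack the behavior we need. The evidence is thin and gives no exact cutoff, so I will sign off after a pilot compares sham, bregma and any alternative placement at equal energy.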